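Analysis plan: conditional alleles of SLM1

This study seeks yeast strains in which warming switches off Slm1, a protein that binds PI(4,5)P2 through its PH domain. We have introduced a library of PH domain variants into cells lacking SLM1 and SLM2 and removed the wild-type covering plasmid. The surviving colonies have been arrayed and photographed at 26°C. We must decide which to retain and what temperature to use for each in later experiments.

Primary screen. Every array will be replicated to 26°C, 35°C, and 37°C and scored after two days. A candidate is any colony that grows at 26°C and fails at either warm temperature.

Rationale. The hottest plate is not necessarily the strictest. A lipid-pocket mutant can fail at 35°C and recover at 37°C, possibly because heat increases PI(4,5)P2. The 35°C plate must be in the first round, since retesting cannot retrieve discarded colonies. Evidence for reversal is limited to a few alleles of another protein, so we will keep both warm plates and see whether it occurs in Slm1.

Confirmation. Candidates will be spotted beside wild type at 26, 30, 35, and 37°C in incubators checked with a thermometer. Recovery at 37°C will prompt a repeat and will not be grounds for exclusion. Each allele's restrictive temperature will be the one at which it grows worst.

Reporting. Growth will be listed separately for each temperature, with no inference about untested ones. Any allele that is later truncated or integrated will go through the series again.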